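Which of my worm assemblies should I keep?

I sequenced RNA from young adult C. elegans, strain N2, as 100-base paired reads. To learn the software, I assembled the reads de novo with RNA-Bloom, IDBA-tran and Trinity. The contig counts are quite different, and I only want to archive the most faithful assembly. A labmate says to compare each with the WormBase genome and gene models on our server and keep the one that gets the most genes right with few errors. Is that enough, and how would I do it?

Best answer:

Short reads sample small pieces of transcripts at very uneven depths, and an assembler has to decide how those pieces connect. Some programs keep many alternative paths, recovering whole genes along with duplicates and false joins. Others stop at ambiguities and leave fragments. That is a common reason for different contig counts.

This makes selection awkward in a species with no genome, where people lean on read-based scores. RSEM-EVAL mostly follows completeness, and its size penalty does not reliably keep bloated or misassembled output from winning. TransRate leans toward correctness and low duplication while forgiving fragments. They can order assemblers almost in reverse, so trusting just one largely decides the outcome beforehand. Experience differs among labs, and sometimes the scores agree. If you ever work on such a species, check by running both, then weigh complete BUSCOs and proteins covered by a single contig against duplicated BUSCOs.

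You sequenced N2, though, and have its thoroughly annotated genome. You do not need a score to stand in for the truth, so your labmate is right.

1. Remove contigs below the same length, say 200 bases, from every assembly, so that different defaults do not distort the counts.
2. Take the genome and annotation from the same WormBase release, so that their coordinates match.
3. Give rnaQUAST both files and all three assemblies in one run.
4. Compare the numbers of genes and isoforms that are 95% assembled. Use the "assembled" figures, which refer to single contigs, because the "covered" figures pool fragments.
5. Read the misassembly counts and duplication ratios in the same report.
6. Keep the assembly that recovers the most whole genes with a level of errors and extra copies you can accept.

Archive the report and software versions with it, and you are done.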